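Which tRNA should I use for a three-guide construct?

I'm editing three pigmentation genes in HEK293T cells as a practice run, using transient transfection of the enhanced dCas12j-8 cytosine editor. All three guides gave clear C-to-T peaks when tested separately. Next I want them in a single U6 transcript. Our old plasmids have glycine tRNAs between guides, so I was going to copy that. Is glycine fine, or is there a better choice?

Try it with none. Although Cas12j needs active RuvC to process arrays in vitro, your dead editor works about as well in HEK293T from a plain array as from single guides. A 3′ ribozyme seems unnecessary too. Clone three repeat-spacer units between U6 and the terminator, saving roughly 140 bases of tRNA.

Evidence is limited, so compare each site against your three plasmids mixed, at equal editor and total guide DNA. Keep the array if it matches within replicate variation, and consider processing elements only if it falls behind.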